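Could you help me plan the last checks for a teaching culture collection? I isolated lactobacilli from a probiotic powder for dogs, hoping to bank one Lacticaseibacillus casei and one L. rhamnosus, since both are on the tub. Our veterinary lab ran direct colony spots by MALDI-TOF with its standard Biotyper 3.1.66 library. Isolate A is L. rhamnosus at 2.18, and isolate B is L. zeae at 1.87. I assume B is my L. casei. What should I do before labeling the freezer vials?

You may have isolated L. rhamnosus twice, so test B for that species first. It is the likeliest identity of a probiotic colony that this setup calls L. zeae at 1.7–2.0. A's good match does not rule this out, because L. rhamnosus can match properly on one spot and miss on another, even with thirteen references available.

Freeze both under provisional codes. Ask for B's full ranking and a repeat spot with 70% formic acid. A close L. casei and L. zeae tie near 2.2 would lean toward your original guess.

Next, run an L. rhamnosus PCR that excludes those two species. Include both, plus L. paracasei, as negative controls, alongside authenticated L. rhamnosus. If B is positive, confirm with a separate assay before labeling it. If it is negative and its DNA amplifies otherwise, test for L. casei and L. paracasei, since products listing the former often contain the latter. Sequence housekeeping genes if neither fits.

The evidence is narrow, and pet products may use different strains, so let these tests decide.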